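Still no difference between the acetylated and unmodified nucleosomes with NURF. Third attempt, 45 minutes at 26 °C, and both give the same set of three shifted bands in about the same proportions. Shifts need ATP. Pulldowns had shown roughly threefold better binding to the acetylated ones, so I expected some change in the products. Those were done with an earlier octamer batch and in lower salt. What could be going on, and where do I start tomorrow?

My best bet is that both reactions have finished by 45 minutes. The three bands probably reflect positions favored by the DNA, and tighter binding could change how quickly nucleosomes get there without changing their final proportions.

Start tomorrow with a time course at 0, 1, 2, 5, 10, 20 and 45 minutes, using your usual NURF concentration and a tenth of it. Quench with excess EDTA and competitor DNA on ice, and plot loss of the starting band. Dilute further if most has moved by two minutes.

If the early rates also match, consider these in order:

- Binding may be saturated, hiding an affinity difference. Drop to a few nanomolar nucleosomes, or compete both substrates for limiting NURF in one tube, using different DNA dyes.
- The preference may depend on low salt. Repeat the pulldown in both the original and remodeling buffers, without ATP.
- The new octamers may differ. Check acetylation by blot or intact mass, and include the old batch in that pulldown if any remains. Compare free DNA levels too, since it competes for NURF.

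If the binding preference holds but competition shows no rate difference, acetylation may simply add binding that doesn't lead to sliding. Swap the dyes before trusting a small effect.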